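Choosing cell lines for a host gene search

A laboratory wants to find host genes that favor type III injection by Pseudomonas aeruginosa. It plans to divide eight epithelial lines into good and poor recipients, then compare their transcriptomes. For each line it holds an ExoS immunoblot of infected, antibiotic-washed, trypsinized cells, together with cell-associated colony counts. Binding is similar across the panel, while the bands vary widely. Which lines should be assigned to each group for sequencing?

Establish what the ranking measures before forming groups. Lines with equal binding can differ severalfold in their uptake of this largely extracellular bacterium. Effector contained in or released by internalized bacteria survives trypsin, so a search based on these bands could return genes for bacterial entry. Normalizing to colony counts offers no protection, since they combine bacteria from both locations.

1. Set up chamber slides and blot cultures of every line with the same medium, inoculum, and infection time. Include earlier slides taken before rounding begins.
2. Apply an antibacterial surface antibody to unpermeabilized cells. Fix, permeabilize, and label all bacteria with a different fluorophore. Those bearing only the later label are internal. Counterstain for the effector or its tag, and for actin.
3. Tally internal and external bacteria separately in approximately 150 cells per condition across independent experiments. Look for effector accumulating around internal bacteria, which suggests intracellular secretion.
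4. Express band intensity and both per-cell counts as ratios to one reference line. Suspect uptake wherever the band ratio follows the internal ratio. Division by external counts does not subtract the internal signal.
5. Repeat both assays for any additional strain or treatment, since ExoS itself influences entry. Plot effector against uptake, and examine whether bands converge when uptake does.
6. Assess the RalA mobility shift. A heavy ExoS band paired with weak modification may not represent effector reaching host targets.

For sequencing, choose lines whose bands differ although their uptake is similar or negligible. If the whole ranking follows uptake, these blots cannot define injection groups. Describe the lines as differing in cell-associated ExoS and internalization, and expect candidate genes to reflect either.

Evidence for this relationship is limited and correlative, so test it in the panel itself. No general correction factor exists, and the counts neither quantify ExoS inside bacteria nor exclude an additional difference in surface injection.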